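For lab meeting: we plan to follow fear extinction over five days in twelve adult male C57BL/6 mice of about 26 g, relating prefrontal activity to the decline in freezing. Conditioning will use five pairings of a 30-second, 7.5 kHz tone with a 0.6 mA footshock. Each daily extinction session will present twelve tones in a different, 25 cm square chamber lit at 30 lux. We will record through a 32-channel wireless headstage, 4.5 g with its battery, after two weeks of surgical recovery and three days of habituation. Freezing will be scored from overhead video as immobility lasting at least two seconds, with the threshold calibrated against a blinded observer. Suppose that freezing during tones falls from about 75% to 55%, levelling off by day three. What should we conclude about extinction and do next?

A fall from 75% to 55% with an early plateau looks like incomplete extinction, but that reading requires immobility to reflect fear of the tone.

Hearing loss is unlikely to explain it, since C57BL/6 mice lose high frequencies first and 7.5 kHz should remain audible. The changed chamber limits contextual fear, and 30 lux is mild. Five shocks at 0.6 mA can produce persistent fear, so slow extinction is plausible. Observer calibration guards against software error, but an observer may also mistake a resting mouse for a freezing one.

That matters because the headstage is 4.5 g on a 26 g animal, and 4.5 ÷ 26 is about 17% of body weight, well above the usual guide of roughly 10%. Two weeks of recovery allows healing, but three days of habituation does not establish normal movement under that load. A tired mouse resting its head for two seconds would meet the freezing criterion. This could create a floor that hides continuing extinction, and prefrontal activity could then track effort or movement. The early decline could even partly reflect adaptation to the weight.

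The supportable conclusion is therefore that tone-period immobility declined, while the extent of extinction remains undetermined. Load-related immobility is a serious risk, though not a demonstrated cause.

The next step is to score the existing videos for immobility before the first tone and between tones, then test the same mice with and without the headstage in counterbalanced order. High baseline immobility that drops on removal would implicate the load and call for a lighter or counterweighted device. Low baseline immobility with tone freezing near 55% in both conditions would support persistent fear. Some contribution from the load seems more likely than not, but whether it explains the whole plateau is uncertain.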